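A protein that bursts no more red blood cells than buffer does is easily declared harmless. Yet washed cells can burst in plain buffer, while added protein can protect them, probably by coating surfaces. Subtracting the buffer reading can erase real damage.

Likewise, a gene-silencing RNA seems to spare a reporter gene if it matches the control RNA. But the control may lower expression too, possibly through a chance match to a host gene. Both zeros contain some of the effect being sought.

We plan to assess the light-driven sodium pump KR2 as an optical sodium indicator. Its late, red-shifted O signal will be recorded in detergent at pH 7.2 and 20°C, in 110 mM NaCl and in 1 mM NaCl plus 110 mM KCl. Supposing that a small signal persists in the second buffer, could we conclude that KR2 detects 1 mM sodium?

This reference also contains an abundant ingredient presumed idle, and any activity it has will be credited elsewhere.

| Assay | Presumed idle | Possible activity |
|---|---|---|
| Cell lysis | Buffer | Lets cells burst |
| Silencing | Control RNA | Lowers expression |
| KR2 | Potassium | Generates O |

We could therefore overrate sensitivity to trace sodium and underrate the indicator's range.

KR2 can pump potassium weakly, which probably explains such a signal, since 1 mM sodium alone gives barely any at neutral pH. Laboratories differ on this, so check. Keep 1 mM sodium and replace potassium with non-transported N-methyl-D-glucamine at equal pH and ionic strength. Assign any excess over this baseline to potassium, and confirm by titrating it. If O vanishes, do not infer proton pumping without electrical recordings, because O amplitude can change independently of transport.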